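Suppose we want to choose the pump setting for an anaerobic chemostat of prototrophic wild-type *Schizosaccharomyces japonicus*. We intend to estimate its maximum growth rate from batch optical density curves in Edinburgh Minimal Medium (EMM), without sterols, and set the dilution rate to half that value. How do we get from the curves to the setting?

The setting is half the slope of ln(optical density) against time. That slope reflects the medium and, initially, earlier aeration. This yeast can achieve roughly aerobic rates in oxygen-free, sterol-free EMM at 37 °C, yet some laboratories get no growth, for reasons unknown.

Therefore, preculture anaerobically in deoxygenated EMM at the chemostat's temperature, passage as exponential phase ends, and check that growth continues while viable *S. pombe* stops. If so, use that slope. If only anaerobic EMM fails, measure the slope in yeast extract with supplements and feed the chemostat that medium.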